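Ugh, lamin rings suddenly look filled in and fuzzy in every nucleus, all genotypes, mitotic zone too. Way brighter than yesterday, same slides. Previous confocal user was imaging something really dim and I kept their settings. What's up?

You're almost certainly saturating the detector with the previous user's settings. High laser power or gain maxes out the rim and lifts the faint interior signal until the ring looks solid. They probably opened the pinhole too, which lets in light from the top and bottom of each nucleus and explains the fuzziness. Your slides should be fine.

Stop scanning for now so you don't bleach them. The quickest fix is to open one of yesterday's raw files and reload its settings (Reuse in ZEN, Apply in LAS X). Check that the pinhole and objective match afterward, since not everything is always restored.

If you have to set it by hand, put the pinhole at 1 Airy unit, start the laser around 1 to 2 percent, and use roughly 600 to 700 V for a conventional PMT. Return digital gain to 1 and offset to its default, turn off line or frame accumulation, and use a dwell time of about 1 to 2 microseconds. Then switch on the range indicator and adjust on your brightest sample until the rims peak at about three quarters of the range. A section through the middle of a nucleus should show a crisp ring again.

If the brightness is back to normal but the blur remains, clean the objective and coverslip, apply the correct fresh immersion medium, and check whether the correction collar was moved. If a bead slide or the facility's test slide also looks soft, ask the manager to check the system.

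Retake anything you collected with those settings, because clipped pixels can't be recovered by adjusting contrast. For intensity measurements, choose gonads you haven't scanned today, and save your settings as a named preset to load each session.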